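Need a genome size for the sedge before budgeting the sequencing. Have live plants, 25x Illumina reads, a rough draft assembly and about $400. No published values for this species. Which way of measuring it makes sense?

Use flow cytometry, since it's independent of the sequencing and you have live plants. A service lab should fit within $400, but get a quote.

Ask for propidium iodide with RNase and a co-chopped internal standard, such as tomato (2C about 1.96 pg) or radish (about 1.11 pg), whose peak doesn't overlap the sedge's. Aim for three plants, 5,000 nuclei each and CVs below 5%. Ship young leaves overnight in barely damp paper, cool but never frozen, and include the plant you'll sequence. Halve the 2C value and multiply by 978 to get 1C in Mb.

Your existing data give you free cross-checks:

- Run GenomeScope on 21-mers today. At 25x the heterozygous peak can merge with errors, and picking the wrong peak puts the estimate out twofold, but a clean fit will do for a provisional budget.
- If that fit fails, divide total mapped bases by the modal depth over single-copy BUSCO genes in the draft. Avoid using assembly length itself, because repeats collapse and haplotypes split. In a badly fragmented, heterozygous draft, split alleles may also lower depth over those genes and inflate the estimate, so check for a half-depth peak.

If the estimates agree within about 15%, budget on the larger. A twofold gap calls for checking the peak assignment and ploidy before ordering.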